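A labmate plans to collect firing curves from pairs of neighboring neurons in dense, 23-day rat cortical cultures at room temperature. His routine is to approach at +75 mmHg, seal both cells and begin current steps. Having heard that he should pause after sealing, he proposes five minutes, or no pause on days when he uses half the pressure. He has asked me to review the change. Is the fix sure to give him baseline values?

Waiting works in this preparation: threshold and evoked firing return to about baseline within 5-10 minutes. Five minutes is at the low end, however, and the shortest adequate delay is unsettled, so ten is the better choice.

He needs the pause because pressurized approach and indentation mechanically launch a calcium plateau through about a third of the surrounding neurons. Shortly afterward, those cells reach threshold roughly 2 mV lower, and the repetitively spiking ones fire faster during steps. Their input resistance looks much the same, so he cannot use it to justify an early start.

Halving the pressure is much less certain. The expectation of a smaller plateau rests on very thin evidence, and what lower pressure does to excitability or seal success is unknown. He is free to use it, but it earns him no time off the wait.

My recommendation is that he release pressure after indenting, seal with weak suction, and discard injured cells and premature break-ins. At either pressure, he should start the firing curves 10 minutes after the second seal.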